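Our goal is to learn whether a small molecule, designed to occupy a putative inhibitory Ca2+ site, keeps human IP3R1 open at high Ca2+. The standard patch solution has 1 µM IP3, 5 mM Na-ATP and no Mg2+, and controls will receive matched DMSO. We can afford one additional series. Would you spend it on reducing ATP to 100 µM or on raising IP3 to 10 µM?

Consider what each option leaves unchanged. With one of them, all your data would come from a receptor saturated by the same modulator. Any effect which that saturation conceals could then be missing from every series, however thoroughly you varied something else.

Free ATP is such a modulator here, since its EC50 is only about 150 µM. Mutating a putative inhibitory site can have no visible effect at 5 mM ATP, whether IP3 is 1 or 10 µM, yet weaken inhibition at 100 µM ATP. The explanation remains open, and a compound need not mimic a mutation. Even so, two negative IP3 series might persuade you to abandon a molecule that works.

Spend the series on 100 µM ATP, and treat it as your main comparison, with 5 mM as the secondary one. Expect a similar peak, displaced to 1–10 µM Ca2+. Compare compound and vehicle well beyond it, at 30, 100 and 300 µM. Since ATP binds Ca2+, prepare these solutions afresh with a suitable chelator and verify their free Ca2+ before recording.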